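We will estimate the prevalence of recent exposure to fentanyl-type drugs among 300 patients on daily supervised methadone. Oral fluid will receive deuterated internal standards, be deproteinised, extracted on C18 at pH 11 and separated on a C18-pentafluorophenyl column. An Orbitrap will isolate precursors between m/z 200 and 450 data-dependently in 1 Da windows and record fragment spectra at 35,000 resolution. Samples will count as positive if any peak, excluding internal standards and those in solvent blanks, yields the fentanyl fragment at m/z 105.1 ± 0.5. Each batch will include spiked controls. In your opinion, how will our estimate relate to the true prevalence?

The estimate depends on whether a fragment at m/z 105.1 ± 0.5 distinguishes fentanyl-type drugs from everything else in these specimens. Subtracting solvent blanks removes laboratory background, but patient samples also contain oral fluid constituents and, in every case, methadone. Spiked controls show that fentanyl can be detected, without showing that an unexposed patient would test negative.

Methadone is a basic, lipophilic drug that will extract well on C18 at pH 11. Its protonated ion at m/z 310.2 falls within the precursor range, and at roughly tens to hundreds of nanograms per millilitre or more, it will readily trigger fragmentation. One of its prominent products is the benzoyl ion at m/z 105.034. Fentanyl's phenethyl ion lies at 105.070. The Orbitrap easily resolves this 0.036 difference, but the acceptance window of 104.6 to 105.6 includes both. Chromatographic separation and narrow precursor isolation do not help, because the rule accepts any peak from any precursor.

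There is also an error in the opposite direction. Data-dependent acquisition can miss weak precursors, and norfentanyl and some analogues lack the unsubstituted phenethyl group that gives this fragment. Those misses cannot offset the false positives, since a sample with overlooked fentanyl would still be called positive through its methadone.

The estimate will therefore be close to 100% almost regardless of the true prevalence, grossly overstating it unless nearly everyone really is exposed. The fragment should be extracted at m/z 105.0699 within about 10 ppm. Because other compounds also yield that exact ion, positives should additionally require a matching accurate precursor mass, further fragments such as m/z 188.143 where appropriate, and retention time confirmed against a standard. An inclusion list would reduce missed targets, and fentanyl-free oral fluid containing methadone should serve as a negative control. Data already acquired could be reprocessed with the stricter criteria.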